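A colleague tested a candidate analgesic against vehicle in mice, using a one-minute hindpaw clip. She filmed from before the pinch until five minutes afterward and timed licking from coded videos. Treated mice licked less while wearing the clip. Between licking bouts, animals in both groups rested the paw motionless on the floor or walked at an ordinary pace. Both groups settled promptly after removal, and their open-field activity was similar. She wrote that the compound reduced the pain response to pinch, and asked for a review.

Most people would begin by comparing licking time between the groups and reading the decrease as a weaker pain response. For these recordings, that is the right analysis.

The reading becomes unsafe when a strongly responding mouse spends much of the pinch shaking its paw. Shaking probably takes away opportunities to lick, so licking can fall as pain rises, and such animals tend to keep licking well after release. Here, however, the time between bouts was spent resting the paw or walking. The treated mice were free to lick and did so less. Their prompt settling agrees with that reading, and there is no reason to rescore the videos or build a combined index.

She can finish in the usual way.

1. Keep the same 60-second window for every mouse, starting at clip placement, and apply any exclusion rules set beforehand, such as for a clip that slipped off.
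2. Add up the durations of the licking episodes to give one total per mouse. Report bout counts too, since individual licks are too fast to count reliably.
3. Plot every animal's total by group, so that readers can see the spread.
4. Subtract the vehicle mean from the treated mean, and give that difference with its confidence interval and the planned two-group test. The mouse is the unit of analysis.
5. Present the open-field data beside this result, because sedation or weakness would also lower licking. Similar activity in the two groups argues against those explanations.
6. State in one sentence what the animals did between bouts and after release, as she has already observed.

Her conclusion can stand as written, provided the interval supports a decrease. It applies to sustained pinch at the dose she used, and a claim about other kinds of pain would need other stimuli.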